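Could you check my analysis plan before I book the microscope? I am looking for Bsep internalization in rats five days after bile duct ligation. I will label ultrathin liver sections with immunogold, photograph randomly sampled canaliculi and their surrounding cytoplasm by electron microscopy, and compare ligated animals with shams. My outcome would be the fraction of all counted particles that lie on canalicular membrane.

Your fraction is suitable. Inside/total scores perform poorly in thin confocal sections of this tissue, where brightness within the canaliculus stands in for membrane content. There I would use junction/cytoplasm on automatically selected profiles, or variance on hand-drawn ones.

Electron micrographs, however, resolve microvilli, lumen and vesicles, so you can assign particles to structures directly. Fix a particle-to-membrane distance beforehand, count blind, and include microvillar membrane in the canalicular tally. Divide that tally by the total for each rat, and compare the groups as you planned.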